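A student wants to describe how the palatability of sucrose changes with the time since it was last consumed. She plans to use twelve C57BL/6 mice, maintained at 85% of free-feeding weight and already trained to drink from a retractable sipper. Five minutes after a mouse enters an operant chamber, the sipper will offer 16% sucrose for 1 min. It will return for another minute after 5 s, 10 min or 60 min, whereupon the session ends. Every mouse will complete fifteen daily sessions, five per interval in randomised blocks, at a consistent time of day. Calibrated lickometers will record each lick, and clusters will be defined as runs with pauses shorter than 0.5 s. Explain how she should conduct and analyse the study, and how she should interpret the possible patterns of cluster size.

I start with what the lickometer senses, which is contact. Cluster size tracks palatability, but missed contacts split clusters and fluid bridges merge licks, so I would check that interlick intervals peak at roughly 0.1 to 0.15 s. Sipper retraction can also truncate a cluster, although that should matter little unless clusters occupy much of the minute.

What would I see if earlier drinking had no effect? The second minute should resemble the first, unless waiting itself matters, since second access begins about 6, 16 or 66 minutes after entry. To mislead her, waiting would have to change how a mouse licks once it has started. These mice are hungry, trained and repeatedly exposed to the chamber, and an extra hour adds little to their deprivation. I would expect drowsiness mainly to delay the first lick, so I doubt chamber time will dominate. Offering a first drink at 66 minutes would be a useful follow-up if she wants to attribute a late change to digestion.

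I would run the study as planned, keeping sipper position constant and feeding the daily ration well after testing. For each minute, she should calculate mean licks per cluster using a fixed minimum cluster length, and record total licks, cluster number and latency. Minutes without licking have no cluster size and should be counted separately. She can then fit exposure, categorical interval and their interaction, with block included and mouse as a random effect, checking that first minutes are comparable.

I expect smaller clusters after 5 s and recovery by 10 minutes, consistent with short-term habituation or adaptation. Continued recovery at 60 minutes would indicate one fading effect, whereas a second fall would suggest an additional, slower process, possibly post-ingestive. Equal suppression throughout would imply a lasting effect, no change would mean no detectable effect of this small drink, and larger clusters would suggest facilitation. Fewer licks with unchanged cluster size would point to motivation rather than palatability.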